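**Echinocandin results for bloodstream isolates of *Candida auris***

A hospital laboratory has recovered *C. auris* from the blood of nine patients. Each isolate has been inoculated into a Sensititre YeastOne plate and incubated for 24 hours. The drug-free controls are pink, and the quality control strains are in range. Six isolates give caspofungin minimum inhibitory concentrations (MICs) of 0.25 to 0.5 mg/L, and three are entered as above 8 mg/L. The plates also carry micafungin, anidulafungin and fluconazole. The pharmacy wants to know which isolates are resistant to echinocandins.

The usual approach takes the first purple or blue well as the MIC and treats an entirely pink row as resistant. Its flaw is that the dye responds to metabolism, which can continue in inhibited cells. A minority of *FKS1* wild-type isolates, notably in clade I, turn every caspofungin well pink, just as resistant mutants do. The three high results therefore need another look.

1. Where the caspofungin row changes color, record the first purple or blue well. Disregard any pink wells at higher concentrations.
2. Where it is pink throughout, examine the well bottoms with a magnifying mirror. The MIC is the lowest concentration showing about 50% less growth than the drug-free control, whatever its color. Report an off-scale value only if no well qualifies, and state which endpoint you used. This step removes most of the false resistance.
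3. Read micafungin, anidulafungin and fluconazole by color. Judging these by growth makes more resistant isolates appear susceptible.
4. Refer any isolate with a micafungin or anidulafungin MIC above 0.25 mg/L for *FKS1* sequencing or confirmatory testing. The tentative CDC breakpoint of 4 mg/L can miss roughly a third to a half of mutants on these plates. Caspofungin alone should never decide the report.

A laboratory that needs one uniform rule may read all caspofungin rows by growth. It should expect far less false resistance than with color, but slightly more false susceptibility and poorer agreement with exact reference MICs.

Growth reading is subjective and off-label, and 0.25 mg/L is only a screening value. The evidence comes from one laboratory, with clade I mutants only, and does not cover patient outcomes. Before adoption, have two blinded readers record both endpoints for sequenced mutants and wild types, including some with all-pink rows. Run reference microdilution from the same suspensions, and compare errors in both directions against both the reference and the genotype.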